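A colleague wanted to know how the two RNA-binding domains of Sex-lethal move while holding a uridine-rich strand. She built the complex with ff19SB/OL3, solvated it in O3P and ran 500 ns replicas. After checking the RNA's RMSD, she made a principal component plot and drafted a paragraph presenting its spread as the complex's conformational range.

Reading a wide plot as good sampling is customary, but unraveling also widens it. This combination can disorganize protein within hundreds of nanoseconds while RNA looks normal. She should inspect protein-only RMSD, component loadings, loops and termini before interpreting the spread. Production belongs in fixed-charge water, with ff19SB/OL3 in OPC checked against ff14SB/OL3 in SPC/E. Even OPC can disrupt interfaces and intricate RNA folds over microseconds, so she should track binding contacts and any RNA tertiary contacts throughout. With evidence still limited, that comparison is her best guide.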